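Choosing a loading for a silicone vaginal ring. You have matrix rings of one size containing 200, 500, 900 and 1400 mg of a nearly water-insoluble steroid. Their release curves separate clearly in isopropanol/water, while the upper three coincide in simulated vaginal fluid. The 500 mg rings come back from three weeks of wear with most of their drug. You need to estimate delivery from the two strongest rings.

The usual approach scales worn-ring release by sink-test release or the square root of loading, which assumes that the matrix controls delivery. But the vagina holds only about 0.5–0.75 mL of fluid, which can apparently saturate despite continuous absorption. Extra loading then adds almost nothing, and scaling can overpredict twofold or more.

Treat the overlapping aqueous curves as a warning. If worn rings also lost far less than in the sink test, provisionally assign both stronger rings the mass released at 500 mg. Evidence for this ceiling is limited, and a closed vessel can saturate when the body does not, so confirm it with a second worn loading.

To build a correlation, fit each sink curve as a burst plus two exponential pools. Hold the amounts fixed, divide both rates by (1 + γ), and solve for the γ that matches loading minus mean residual drug at removal. Do this separately for every loading, because a shared factor cannot produce a plateau. Interpolate γ only between worn loadings, and keep the sink test for discriminating batches.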